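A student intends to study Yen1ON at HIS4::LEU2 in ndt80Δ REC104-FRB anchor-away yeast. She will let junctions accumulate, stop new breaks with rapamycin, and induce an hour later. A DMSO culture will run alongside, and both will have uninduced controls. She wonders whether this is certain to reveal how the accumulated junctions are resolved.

**Will shutdown remove the misleading skew?**

Yes. Continuing breaks cause Yen1ON's crossover excess here. Expect induction to add roughly equal crossovers and noncrossovers with rapamycin, but mostly crossovers with DMSO.

**How will she know shutdown worked?**

Breaks should approach background within about an hour. Uninduced products should plateau with rapamycin while noncrossovers keep climbing with DMSO.

**Would equal products prove unbiased cutting?**

No. Cutting might be unbiased, or Top3 might offset biased cutting by dissolving some junctions into noncrossovers. She should proceed and report the ratio as all active pathways' combined output.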